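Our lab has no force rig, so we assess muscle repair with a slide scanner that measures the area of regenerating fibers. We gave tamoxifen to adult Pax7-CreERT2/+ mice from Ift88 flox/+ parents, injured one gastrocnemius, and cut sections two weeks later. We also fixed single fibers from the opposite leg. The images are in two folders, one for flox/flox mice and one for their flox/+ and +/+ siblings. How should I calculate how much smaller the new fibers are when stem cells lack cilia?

A quick comparison of those folders would probably understate the loss of fiber size, and it could miss the loss altogether. Your flox/+ mice had both Cre and tamoxifen, leaving their stem cells with one Ift88 copy. That can be enough to reduce ciliation and regeneration, whichever instrument measures the outcome.

1. Split the second folder by genotype before doing anything else. Only the +/+ mice are controls. Treat the flox/+ mice as a separate gene dosage group.
2. Apply the same segmentation settings to all sections, and calculate one mean area of centrally nucleated fibers for each mouse.
3. Report the +/+ mean minus the flox/flox mean, with a confidence interval.
4. Place the heterozygotes on that scale using h = (control − heterozygote)/(control − knockout). Merging would multiply your effect by (1 − ph), where p is their share of the folder. With the expected p of 2/3 and a supposed h of 0.6, you would see only 60% of the real difference.
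5. Check the cilia on roughly 20 uninjured fibers from each of four or more mice per genotype. Stain for PAX7, FOP and detyrosinated tubulin, and insist on a stained shaft, since the FOP-positive base outlasts the cilium. Compare each mouse's percentages of cells with no cilium, one under 1 µm or a longer one.
6. If the split leaves few controls, calculate n ≈ 16(SD/difference)² per group for 80% power at the 5% level, using the SD between mice. With one parent carrying a single Cre allele, breed about 8n pups. Scanning more fibers cannot replace those animals.

There is little evidence on how large the heterozygote deficit is, and it may differ between fiber area and force. Steps 4 and 5 let you judge it in your colony, but a nonsignificant result from a few mice is no reason to merge the folders again.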